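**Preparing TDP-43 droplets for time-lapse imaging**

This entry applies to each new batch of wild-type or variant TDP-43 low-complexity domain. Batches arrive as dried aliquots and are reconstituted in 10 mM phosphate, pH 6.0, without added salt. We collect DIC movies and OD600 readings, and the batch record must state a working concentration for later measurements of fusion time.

1. Begin at the lowest concentration that forms droplets and double upward. If material permits just one wild-type sample, use 40 μM. Generous loading can yield smaller droplets that adhere without fusing.
2. Equalize the final pH, because residual acid increases with the mass reconstituted.
3. Film after a fixed delay, because droplets change with age.
4. Record the concentration giving large droplets and the highest share of successful mergers. Never select by OD600, which reports size and number together and may peak where nothing fuses.
5. Halve the concentration of any strong preparation that appears clear or arrested, using the same buffer, and wait several minutes. Clarity need not mean too little protein, and dilution can increase both droplet size and haze. Fusion may need further dilution.
6. Where additives are allowed, try yeast RNA at 20 ng/μL with 100 μM protein, as it can restore merging.
7. Stay within the thioflavin T lag phase, so that fibrils do not confound the movies.
8. Rescreen each variant or altered preparation, because these amounts are provisional and may not transfer.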